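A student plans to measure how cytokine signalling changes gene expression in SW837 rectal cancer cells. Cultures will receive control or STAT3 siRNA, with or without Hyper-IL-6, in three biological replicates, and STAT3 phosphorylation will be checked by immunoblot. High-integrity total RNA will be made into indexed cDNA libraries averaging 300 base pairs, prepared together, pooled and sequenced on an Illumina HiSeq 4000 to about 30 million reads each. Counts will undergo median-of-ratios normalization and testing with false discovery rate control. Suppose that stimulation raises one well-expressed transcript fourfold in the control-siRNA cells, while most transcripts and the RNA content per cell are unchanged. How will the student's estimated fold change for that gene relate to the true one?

I'll start with what this workflow relies on. It was built for intact RNA from broadly similar samples, and median-of-ratios normalization assumes that the typical gene does not change. A global rise in transcription would be scaled away, but here most transcripts and the RNA content per cell are stable. The RNA is also of high integrity, so I have no reason to expect differential degradation. The cancer line's abnormal copy numbers are shared by both conditions.

Could library preparation distort the ratio? Length, GC content and priming all affect how efficiently a transcript is counted, but I'm comparing the same transcript across libraries prepared together. Those factors should largely divide out, and at 30 million reads a well-expressed gene should have little counting noise.

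I also wonder about index hopping, since the HiSeq 4000 uses patterned flow cells and the libraries are pooled. Misassigned reads would move some signal from stimulated to unstimulated samples. At a rough rate of 1 to 2%, that would turn fourfold into about 3.8- or 3.9-fold. It could matter for a gene that is nearly silent in one condition, but it would need to be many times greater to alter this reading.

I therefore expect the estimate for stimulated versus unstimulated control-siRNA cells to be close to the true fourfold rise, a log2 fold change of about 2. It will carry ordinary scatter among cultures, and any compression from hopping or statistical shrinkage should be slight.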